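Bark just above a citrus graft can test positive for the greening bacterium while the shoot's leaves stay negative and its wood transmits nothing. Probably the infected rootstock keeps supplying bacteria, whose DNA remains detectable after they die. A resistant shoot may thus be discarded as susceptible.

In roots, a red fluorescent reporter intended for the endoplasmic reticulum partly misses that compartment and passes into surrounding cells, which then seem to express it. Each assay detects something that can last beyond, or move beyond, the thing of interest.

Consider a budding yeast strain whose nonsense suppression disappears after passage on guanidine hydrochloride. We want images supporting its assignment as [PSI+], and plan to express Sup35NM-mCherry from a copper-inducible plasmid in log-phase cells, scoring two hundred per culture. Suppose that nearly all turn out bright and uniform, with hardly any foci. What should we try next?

Brightness shows that a fluorophore has survived, much as PCR shows that DNA has survived. Neither shows that the original bearer is whole. Fluorescent fragments would resemble the dead bacteria in still being counted, and the escaped root reporter in shining from the wrong place. They would inflate the apparent soluble pool and persuade us to abandon a correct assignment.

Sup35NM-mCherry does usually look diffuse in known [PSI+] strains, probably because of proteolysis, so our images would not establish [psi-]. Preventing cleavage seems the natural response, but deleting PEP4 or PRB1, or inhibiting the proteasome, does not bring foci back. Replace the tag with GFP or TagRFP-T. Induce the strain with 50 µM copper sulfate beside known [PSI+] and [psi-][pin-] cells bearing the same construct, and take a diffuse result seriously only if the known positive displays clear foci.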